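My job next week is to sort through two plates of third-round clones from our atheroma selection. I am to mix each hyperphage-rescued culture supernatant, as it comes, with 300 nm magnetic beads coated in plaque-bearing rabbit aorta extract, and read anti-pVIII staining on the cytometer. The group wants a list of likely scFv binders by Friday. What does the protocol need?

The supernatants are being used as they come, so neighbouring wells could hold very different amounts of phage. I therefore need a background that doesn't follow titre. My habit would be to spin off unbound phage before staining, but that drives up both background and its spread between 10^9 and 10^10 pfu/mL. Bare particles are enough to do it, and my best producers could end up on Friday's list. Leaving the spin and wash until after anti-pVIII keeps the baseline low throughout 10^8 to 10^10 pfu/mL.

Each well will get 40 µL of beads and 100 µL of supernatant overnight at 4°C. Next morning I'll remove nothing, add mouse anti-pVIII to 1 µg/mL, and allow an hour at room temperature. Then come 10 minutes at 8,000 × g, one PBS wash and Alexa 488 anti-mouse at 3.75 µg/mL.

Both plates will carry a known binder and phage without scFv at 10^8, 10^9 and 10^10 pfu/mL. I'll collect 10,000 events and list clones whose geometric mean is at least double the control-phage average for titring, sequencing and section staining.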